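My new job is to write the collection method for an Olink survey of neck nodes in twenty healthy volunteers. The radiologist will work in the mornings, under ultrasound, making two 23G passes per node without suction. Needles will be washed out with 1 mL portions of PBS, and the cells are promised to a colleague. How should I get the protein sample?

A needle holds microlitres, so I begin with a roughly hundredfold dilution. With any specimen stretched that thin, a clean appearance may just mean that little was collected.

My instinct would be to take the first pass, from untouched tissue. Yet in these nodes it tends to be the poorer and more erratic one, so I'd undercount proteins and exaggerate differences between volunteers. The size of the gap is uncertain, as is the reason. Possibly the first needle loosens the tissue.

I'll specify the first flush of the second pass. Each fresh needle gets four 1 mL ice-cold flushes into separate tubes, spun at 400 g for five minutes. Only cells get pooled, and supernatants go individually to −80°C. Pink tubes are logged and kept. To see what blood contributes, I'll process an identical needle of finger-prick blood and count the proteins detected only in the aspirate.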